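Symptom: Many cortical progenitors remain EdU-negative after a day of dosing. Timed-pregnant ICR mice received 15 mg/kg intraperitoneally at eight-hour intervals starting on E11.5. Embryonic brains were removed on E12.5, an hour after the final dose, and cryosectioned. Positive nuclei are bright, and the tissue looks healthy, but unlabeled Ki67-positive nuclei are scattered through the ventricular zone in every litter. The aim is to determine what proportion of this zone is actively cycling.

Likely cause: The doses are too far apart. Injected EdU is available only briefly, and S phase in the early cortex takes roughly four hours. A cell can therefore begin and finish replication within an eight-hour gap. The bright positive nuclei make a detection failure less likely.

Before changing the interval: Consider when the tissue is collected. Where offspring have to be born and nursed, dosing every four hours at E11.5–E12.5 can cause the loss of almost all pups, and four doses at six-hour intervals are the safer starting point. In this protocol the brains are removed on E12.5. Stillbirth and maternal abandonment cannot affect the yield, so apply the standard remedy and inject more often.

Procedure:

1. Confirm staging, taking noon on the day of the plug as E0.5, and weigh each dam.
2. Give 15 mg/kg intraperitoneally every four hours from noon on E11.5 through 08:00 on E12.5, for six doses in all.
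3. Treat a control dam with vehicle at the same times.
4. Collect the brains an hour after the last dose. Also collect a litter an hour after the fifth dose, so that you can tell whether labeling is still rising.
5. Process all sections together for EdU, Ki67, and a nuclear stain.
6. At matched cortical levels, divide EdU-positive ventricular zone nuclei by all ventricular zone nuclei. If this value has leveled off and few Ki67-positive cells lack EdU, take it as an estimate of the cycling fraction.
7. Compare pyknotic nuclei, cleaved caspase-3 staining, and wall thickness with the vehicle control. Repeated EdU can damage embryonic tissue regardless of the collection date.

If the symptom persists: When the tissue is healthy but many cycling cells are still negative, check injection technique and shorten the interval to three hours. Repeat the toxicity checks with the new schedule.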